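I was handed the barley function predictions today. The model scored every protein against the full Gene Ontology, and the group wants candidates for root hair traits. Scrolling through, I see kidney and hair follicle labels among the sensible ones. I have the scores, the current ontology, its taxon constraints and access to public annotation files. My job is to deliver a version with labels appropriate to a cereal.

What would happen if I just cut each non-plant term and everything under it? Epidermis development has been marked as absent from green plants, but beneath it sits epidermal cell fate specification, which is curated for root genes. I could erase exactly the biology the group wants. I need to grow the vocabulary upward from evidence.

I will first gather every experimentally supported term in any green plant, since barley alone would miss ordinary functions. Terms constrained to occur only in plants go in too, annotated or not. Then I will add all ancestors and log which starting terms led to each.

Only now do the constraints come in, as a reading list. I don't know how many conflicts to expect, so I will count them and open the annotations behind each. A real plant process stays, whatever its parent says. Effects on other organisms can stay if they bear on root biology. Anything that looks like a computational call under a manual evidence code goes, after which I recompute the ancestors.

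Some animal ancestors will ride in on good terms. I could follow only "is a" and "part of" links, or keep those ancestors in the graph without displaying them. Neither fix is tested, so I will try hiding them and look over the output.

For each prediction outside the set, I will climb every parent path and stop at the most specific allowed term. A kidney label may become several general developmental labels. These are hypotheses, and the original gets its own column.

Before handing over, I owe a reason for every experimental annotation lost and a source for every animal term left. I will also browse the exclusions for real but unannotated functions, such as halotropism, and add them manually. Better accuracy is unproven, so I will score the result against experimental annotations withheld from the build.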